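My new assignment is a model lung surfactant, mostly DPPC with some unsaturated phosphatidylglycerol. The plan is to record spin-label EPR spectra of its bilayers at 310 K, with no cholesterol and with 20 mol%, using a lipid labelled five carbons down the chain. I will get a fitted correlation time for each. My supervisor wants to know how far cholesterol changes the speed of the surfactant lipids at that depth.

Above all, I should simulate the labelled mixture with and without cholesterol at 310 K and compare probe with host directly. Just dividing the EPR times could mislead me. In simulated fluid DPPC, 30 mol% cholesterol roughly doubles the probe's time, yet the host's carbon 5 gains a lot of order and keeps nearly the same effective time. Results aren't consistent between labs, and this isn't established for my unsaturated mixture or cholesterol level, so I have to check.

I'll take one axis from the cross product of the probe's N–C bonds and its counterpart from the host's C–H bonds at the same carbon. Once each P2 autocorrelation reaches a plateau, I'll fit it to (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². That separates order, S, from time, wτ1 + (1 − w)τ2. I'll get error bars from independent runs and compare predicted spectra with ours.

If cholesterol multiplies the two times by factors that differ beyond error, my supervisor gets the EPR factor as a property of the probe alone.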